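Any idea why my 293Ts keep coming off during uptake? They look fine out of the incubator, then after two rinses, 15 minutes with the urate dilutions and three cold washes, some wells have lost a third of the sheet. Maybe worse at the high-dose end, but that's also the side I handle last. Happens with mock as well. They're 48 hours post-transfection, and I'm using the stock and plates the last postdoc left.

My best bet is that the washes are lifting them. 293Ts grip poorly, especially when confluent or cold, and your last wells may also be sitting drained for longer. The other candidate is the inherited stock, since urate is often dissolved in NaOH and could make the high doses alkaline. Losing mock cells too argues against your construct.

Check the pH of your top dilution first. Then run a mock plate with the dose order reversed and buffer-only wells handled first and last. Loss that follows handling order points to technique, while loss that follows dose points to the solution. Make fresh urate regardless, because it degrades in alkali, and match vehicle and pH 7.4 across doses, checking for crystals.

Those plates may be uncoated, so treat them with 0.1 mg/mL poly-D-lysine for an hour, rinse with water and dry. Aim for 80 to 90% confluence on assay day, use buffer containing calcium and magnesium, and keep the first rinses warm. Pipette down the wall and drain only a few wells at a time, without strong vacuum.

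If they still lift, replate onto coated wells the day after transfection and cut to one rinse and two cold washes, checking that background stays low. Normalise to protein per well, but exclude wells with obvious sheet loss.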